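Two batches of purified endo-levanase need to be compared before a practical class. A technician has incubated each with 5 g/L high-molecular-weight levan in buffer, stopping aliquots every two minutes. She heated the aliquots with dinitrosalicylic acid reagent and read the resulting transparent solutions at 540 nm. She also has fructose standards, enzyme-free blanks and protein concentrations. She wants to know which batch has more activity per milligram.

The calculation follows from what produces the signal.

1. Each hydrolysed bond in levan creates one new reducing end. The number of reducing ends therefore rises with every cut, whether the fragments are long or short.

2. Consider whether the readout follows that number. The appearance of high-molecular-weight levan agar need not, since partial digestion can make it cloudier and further digestion probably clears it. On such plates, both turbid and clear zones are candidate positives. These readings come from a colour reaction in transparent solutions, so agar cloudiness plays no part and the standard rate calculation is appropriate.

3. Reducing ends react with the reagent to give a coloured product. Within the linear range, the fructose standards follow A = kc + b, where A is absorbance, c is concentration in µmol/mL, k is the slope and b is the intercept. Fit that line.

4. The substrate and reagent contribute some colour before any digestion. Subtracting the matching blank removes it, giving c = D × (sample absorbance − blank absorbance)/k. Here D is any dilution beyond that applied to the standards.

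5. Early in the reaction, cleavable bonds are plentiful and c rises steadily. Plot c against time and take the slope r of the initial straight portion, in µmol/mL per minute. Leave out later points that bend towards a plateau, because they would understate the rate.

6. A reaction of V mL releases rV µmol of fructose equivalents per minute. If it contains m mg of protein, its specific activity is rV/m.

7. Fragments may give a somewhat different colour yield from fructose, so report the result as fructose equivalents and compare batches under identical conditions.

The batch with the larger rV/m is more active per milligram, provided that the difference exceeds the scatter between replicate reactions.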